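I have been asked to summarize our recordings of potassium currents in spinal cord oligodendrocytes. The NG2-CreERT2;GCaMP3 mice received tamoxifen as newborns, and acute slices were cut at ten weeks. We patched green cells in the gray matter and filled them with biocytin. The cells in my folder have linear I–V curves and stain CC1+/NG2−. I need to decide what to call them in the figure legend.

We found these cells by native GCaMP3, which fades as oligodendrocytes mature, so we probably passed over the myelinating ones. Differentiating cells are already linear and CC1+/NG2−, and waiting ten weeks does not make the visible cells mature. I will write "differentiating (putatively premyelinating) oligodendrocytes, selected by live fluorescence," unless a fill runs into sheaths positive for myelin basic protein. The dimming is only qualitatively described, and spinal cord may differ from cortex, so I will check whether anti-GFP reveals myelinating cells that we could not see live.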